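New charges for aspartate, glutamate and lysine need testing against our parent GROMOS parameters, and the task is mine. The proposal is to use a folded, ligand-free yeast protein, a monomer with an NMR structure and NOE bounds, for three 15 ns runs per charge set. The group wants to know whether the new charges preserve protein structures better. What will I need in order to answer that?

The claim concerns proteins generally, so my biggest need is more proteins. With related GROMOS parameters and runs this short, changing the protein or just the velocity seed moves the metrics more than changing the force field. I should expect average shifts of a few tenths of an ångström in size-normalized RMSD, with NOE differences lost in the noise. Repeating the yeast protein cannot tell me how another fold responds.

First, I'll choose four more ligand-free monomers with varied folds and NOE data. All five get triplicates with both charge sets under the same conditions. For each protein, I'll take new minus parent for RMSD, hydrogen bonds, surface area, secondary structure and NOE violations.

Second, if proteins favour different charges, I'll try extending the set. I can fit a mixed-effects model with charge set fixed and protein and replicate within protein random, control false discoveries, and drop each protein in turn to see whether one carries the result. Even dozens of proteins leave trade-offs between metrics, so those get reported with effect sizes.

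Third, I'll score NOEs by run and pooled, since separate scores run high when replicates sample different conformations. Pooling means taking R = ⟨r^−3⟩^(−1/3) for each proton distance over all analyzed frames of the three runs. The score is Σ max(0, R − upper bound) divided by all reported NOEs, and it enters the model without a replicate level.

Fourth, I'll view the worst violations on the structure, as one residue can supply them. If they fit swapped ring hydrogens, misassignment is the leading explanation, ahead of a wrongly oriented ring or flips my runs never sampled. I'll rescore those restraints as ambiguous with pseudoatom corrections for both charge sets and show both results. Looser bounds can erase violations under all three explanations, so I'll verify the assignment if the verdict hangs on it.

I'll request thirty runs, and back the new charges provisionally only if their advantage holds across proteins and metrics.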